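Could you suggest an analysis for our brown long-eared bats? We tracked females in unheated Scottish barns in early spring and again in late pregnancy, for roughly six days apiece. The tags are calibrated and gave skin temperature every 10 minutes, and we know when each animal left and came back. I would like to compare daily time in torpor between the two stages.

Your result will depend most on what you call a warm bat. Spring females can remain cold for days and even depart with low skin readings. Using the mode or the pre-emergence value would therefore undercount their torpor in particular.

Give each female one threshold: the 80th percentile of all her valid readings, less 3°C. Before scoring, overlay the percentile and threshold on her trace and confirm that the percentile sits in a truly warm stretch. That requires over roughly a fifth of her record to be warm. Distrust thresholds in the twenties or long cold spells classed as normal, and present those durations as minimum estimates.

Then add up runs of two or more readings under the threshold, from final homecoming to next departure. Use calendar days when she skips foraging, and reject days with more than an hour missing.

These settings are unvalidated, so see whether the seasonal contrast survives a higher percentile, other margins and removal of the suspect females. Check that daily lows point the same way.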